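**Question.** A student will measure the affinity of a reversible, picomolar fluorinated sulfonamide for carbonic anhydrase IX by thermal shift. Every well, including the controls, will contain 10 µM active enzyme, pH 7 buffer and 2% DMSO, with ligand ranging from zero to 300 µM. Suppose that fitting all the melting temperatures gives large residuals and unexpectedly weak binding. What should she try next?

**Model answer.** Solvent carried in with the higher doses cannot be responsible, because DMSO is constant throughout. More relevant is the use of an equilibrium description for partners that may seldom separate. A process slower than the experiment never settles into the state that the equations describe.

Here, sluggish dissociation during heating is the proposed, unproven reason why melting temperature can level off at 1:1. The model expects further stabilisation from surplus inhibitor, and accommodates its absence by overestimating Kd.

She should titrate finely from 5 to 20 µM. If a plateau begins at 10 µM, she should constrain the ligand-depletion model to the ligand-free melting temperature and the first saturated point, displaying higher doses without fitting them. She should then lower the affinity by repeating at pH 5, using that condition's unfolding parameters. After correction with the pKa values of the sulfonamide and zinc-bound water, the two intrinsic constants should agree within about twofold if the estimate is to count as supported.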